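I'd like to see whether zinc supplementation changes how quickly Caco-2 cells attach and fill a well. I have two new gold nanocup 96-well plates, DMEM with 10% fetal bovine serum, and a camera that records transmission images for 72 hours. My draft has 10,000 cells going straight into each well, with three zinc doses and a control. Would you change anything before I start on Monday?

I would double the seeding to 20,000 and add a polyethyleneimine layer first. Your draft risks a faint, scattered signal, because the sensor sees only closely attached cells. For Caco-2, this coating usually outperforms bare gold, collagen IV and poly-L-lysine. Give every well to be coated, blanks included, 50 µL at 100 µg/mL for two hours at 37°C, wash twice with sterile water, and record baselines in matching medium. Keep some uncoated wells at each dose, since the polymer could bind zinc or mask its effect, and not every laboratory sees the benefit.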